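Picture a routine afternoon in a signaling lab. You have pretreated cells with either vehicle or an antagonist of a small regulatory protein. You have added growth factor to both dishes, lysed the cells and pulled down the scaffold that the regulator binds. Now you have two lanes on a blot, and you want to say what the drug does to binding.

First ask what the growth factor does alone. EGF, for instance, rapidly drives calmodulin off KSR1. The antagonist CGS9343B prevents that departure without altering resting binding, so its lane holds more complex, even after hours of immunoprecipitation. Your two lanes cannot tell this from stronger binding. So run a drug-free time course, pick a time when the change is complete, and compare vehicle and drug, each with and without stimulus. Divide regulator by precipitated scaffold, and ask whether the drug prevents the drop. That example rests on one overexpressing line, so check your own cells.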